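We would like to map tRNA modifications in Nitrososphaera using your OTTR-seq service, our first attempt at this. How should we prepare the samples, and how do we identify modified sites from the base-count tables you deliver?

Send total RNA that retains the small RNAs, from at least three independent cultures, and identify candidate modifications as reproducible mismatches left during reverse transcription.

For preparation:

- Harvest during exponential nitrite production. Yields are low, so pilot the extraction with 0.5 to 1 L, filtered and frozen promptly.
- Use bead beating with TRIzol and precipitate with glycogen. Columns also work if they retain small RNA.
- Treat with DNase, quantify by Qubit, and check for an intact tRNA band.
- Aim for 0.5 to 1 µg in nuclease-free water, shipped on dry ice. Confirm the minimum input with us, and whether to deacylate first (typically pH 9, 37 °C, 30 minutes).

For analysis:

- Divide non-reference counts by total coverage at each position, examining deletions separately.
- Start by requiring 100 reads and mismatch above 10% at G or C, or 5% at A or U, in every replicate, with adjusted p < 0.05 against that base's background. Background at G and C can exceed 5% and still test significant.
- Keep weaker significant sites as tentative. Plot rates by reference base, and raise a cutoff if much of your background exceeds it.
- Use your strain's complete mature tRNA set, with introns removed and CCA added, and distrust calls at read ends or where similar genes differ.
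- Convert to standard tRNA numbering and check likely sites, such as 26, 37 and 58.

Methylations such as m1A, m1G and m2,2G give strong signals, while pseudouridine, m5C and most ribose methylations are largely silent. Mismatch percentage is not a direct measure of occupancy or chemical identity, so keep some RNA for mass spectrometry.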